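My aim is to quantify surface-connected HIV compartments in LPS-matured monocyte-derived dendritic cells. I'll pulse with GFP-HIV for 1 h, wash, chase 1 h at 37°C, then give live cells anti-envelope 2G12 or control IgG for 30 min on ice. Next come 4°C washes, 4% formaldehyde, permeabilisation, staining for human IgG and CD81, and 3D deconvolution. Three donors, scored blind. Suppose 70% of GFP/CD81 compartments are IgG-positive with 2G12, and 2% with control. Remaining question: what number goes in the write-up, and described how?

Let's follow the virus first. After the pulse and chase, it may have washed away, been degraded, stayed on the surface or collected in a CD81 compartment. We count only the last group, so our denominator is GFP/CD81 compartments remaining at that time. One positive compartment can also hold both reachable and unreachable virions.

Now we add antibody. Could it enter closed vesicles? IgG cannot cross intact membranes, and endocytosis essentially stops on ice. To explain 70%, uptake would have to continue and deliver antibody to most of the existing virus compartments within 30 minutes, which is implausible in properly chilled cells. The 2% control also argues against appreciable Fc receptor binding or nonspecific uptake. We then wash cold and fix before permeabilising, so free antibody is gone and bound antibody is crosslinked before sealed compartments are opened.

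We could lose signal in the other direction, because a narrow, winding connection may admit too little IgG in 30 minutes. That could account for some of the negative 30%, so we shouldn't call those sealed, but it cannot undermine the positive majority.

Finally, the microscope could merge surface virus with a closed compartment just beneath it. That might misclassify a few at the cell edge, but it is unlikely to explain most when we score staining within the GFP/CD81 cluster in deconvolved 3D stacks.

So we write 70%: "After a 1 h pulse and 1 h chase, 70% of GFP-HIV/CD81 compartments were accessible to externally applied 2G12 on ice, compared with 2% for control IgG, indicating continuity with the cell surface." We show the three donor values and note that this is probably a conservative estimate of surface-connected compartments. Background correction would give about 69%, which changes nothing.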